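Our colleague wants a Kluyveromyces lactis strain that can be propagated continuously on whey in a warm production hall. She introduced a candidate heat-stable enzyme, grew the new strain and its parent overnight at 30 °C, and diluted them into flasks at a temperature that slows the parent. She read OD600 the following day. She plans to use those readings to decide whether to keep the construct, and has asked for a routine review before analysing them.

A verdict from these readings could discard a useful construct. During the first day or two of heat, an improved strain can be indistinguishable from its parent, possibly because both still use components built at the cooler temperature. Leaving the same flasks longer would add few doublings once they saturate.

She should carry five colony-derived lineages of each strain through about seven daily passages, holding the test temperature within 0.5 °C. Each starts at OD600 0.1, is measured after 24 hours, and is returned to 0.1 in fresh medium. The volume to carry over is 0.1 × final volume / measured OD600. An early tie is no reason to stop.

The decision should wait until plotted densities have levelled off for both strains, even if that takes extra passages. Support for the delay is narrow and comes from S. cerevisiae, so her yeast may differ. She should commit now to averaging each lineage's final three passages and comparing strains with a two-sided Welch's t-test. A lead shared across lineages on consecutive days would justify keeping the construct.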